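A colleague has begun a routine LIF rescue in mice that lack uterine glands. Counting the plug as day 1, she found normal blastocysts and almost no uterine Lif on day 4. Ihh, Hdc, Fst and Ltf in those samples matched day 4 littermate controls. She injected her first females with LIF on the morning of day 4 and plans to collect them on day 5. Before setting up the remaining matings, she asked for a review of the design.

The schedule is sound. Day 4 dosing can mislead when a gland-deficient uterus also responds weakly to progesterone, because priming may finish late and LIF then arrives before the tissue can use it. That shows up as low progesterone targets and high Ltf on day 4. Here all four markers already match receptive controls, so priming is on time and she should replace the LIF pulse on its natural day.

She can complete the experiment as follows.

1. Mate mutants and littermate controls to fertile males, and check for plugs each morning.
2. Assign plugged mutants at random to LIF or vehicle. The vehicle group shows whether any embryos attach without treatment, and the littermates show how many sites to expect.
3. On the morning of day 4, inject LIF intraperitoneally at the dose used for the first females, or give an equal volume of vehicle.
4. On day 5, inject blue dye intravenously, collect the uteri a few minutes later, and count the bands. Collect all groups at the same hour.
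5. Flush uteri that have no bands. Free blastocysts indicate failed attachment, whereas a female with no embryos says little about rescue.
6. Section the sites and stain for COX2 around the embryos to confirm attachment.
7. Assess decidualization in a separate cohort on day 6, examining Bmp2, Wnt4 and whether the primary decidual zone remains free of vessels. Both genotypes should have attached at about the same time, so they can be compared on the same day.

Attachment in treated mutants, with little or none after vehicle, would show that supplying LIF overcomes the attachment defect. Any claim about reaching term would require following pregnancies to birth. She can set up the remaining matings as planned.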